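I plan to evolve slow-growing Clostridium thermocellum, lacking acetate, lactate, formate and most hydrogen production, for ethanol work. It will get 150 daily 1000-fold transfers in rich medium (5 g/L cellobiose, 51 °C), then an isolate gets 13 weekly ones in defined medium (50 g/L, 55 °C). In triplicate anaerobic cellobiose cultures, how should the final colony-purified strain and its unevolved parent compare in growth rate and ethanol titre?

I start with what the transfers reward. Each 1000-fold dilution allows about ten generations, giving roughly 1,500 in the first stage and 130 in the second. That is ample opportunity for a metabolically crippled strain to acquire compensating mutations. With the competing fermentation routes largely removed, ethanol is its main way to reoxidise cofactors, so faster growth should generally bring faster ethanol production.

Could a slow grower wash out? Keeping up with daily transfers requires a doubling time of about 2.4 hours or less. That is a real demand, but rich medium with modest sugar is a favourable setting, and poor growth in defined medium needn't carry over. I would check that the early cultures regain their density and delay transfer if they don't. Any shortfall would be obvious and would mainly alter the schedule.

I also wonder whether so long on cellobiose could erode cellulose digestion, since cellulosomes are costly and unnecessary here. It could, and I would test the final isolate before using it on cellulose. But cellobiose uptake and fermentation don't need the cellulosome, so even complete loss would not undermine this comparison.

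Finally, selection for growth doesn't guarantee more ethanol, because carbon can still escape into amino acids and other overflow products. Those would have to expand considerably to cancel the gain, however, and the deleted pathways cannot simply revert. The second stage also favours cells that keep growing in defined medium at 55 °C as sugar is consumed and ethanol accumulates.

I expect the final strain to grow clearly faster and reach a higher ethanol titre than its parent, especially in defined medium with 50 g/L cellobiose, where the parent is likely to stall with sugar remaining and the theoretical ceiling is about 27 g/L. At 5 g/L, both may exhaust the sugar, leaving a much smaller difference in titre.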